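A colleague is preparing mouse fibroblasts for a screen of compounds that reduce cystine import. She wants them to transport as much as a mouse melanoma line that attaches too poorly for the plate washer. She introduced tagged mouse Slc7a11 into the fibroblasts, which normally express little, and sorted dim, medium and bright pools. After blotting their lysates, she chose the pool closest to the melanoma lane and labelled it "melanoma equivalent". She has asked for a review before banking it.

The label needs a transport measurement behind it, and the chosen pool may well fall short. SLC7A11 travels to the plasma membrane with SLC3A2, a partner already used by other amino acid transporters. Introduced copies probably compete for it, so a lysate can contain plenty of protein that imports nothing. This concern applies at modest expression too.

She should test all three pools beside untransduced fibroblasts and the melanoma cells. Using unstressed cultures, she should measure [14C]cystine uptake while accumulation is still linear and verify that erastin suppresses it. She should then subtract background, divide by cell number and express each value relative to the untransduced cells. The pool to bank is the one that matches the melanoma value, and it will probably have a heavier band than the melanoma does. Merely exceeding the parent is insufficient.

This expectation rests on a handful of lines expressing C-terminally tagged protein, and the mechanism is unproven. She can see whether it holds in her fibroblasts by comparing uptake per microgram of total protein with normalised band intensity.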